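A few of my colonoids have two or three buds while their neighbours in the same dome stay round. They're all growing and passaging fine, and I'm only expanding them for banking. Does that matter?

No, that's normal. Colonoids in the same dome differ in size, starting cell mix and access to growth factors, so a few will bud while their neighbours stay round. As they're growing and passaging well, go ahead and bank them together without picking out either shape.

For a good bank:

1. Harvest during active growth, usually three to five days after splitting, before the lumens darken with debris.
2. Remove the matrix in cold medium and break them into small fragments, which recover better than large colonoids or single cells.
3. Freeze two or three domes per vial in 0.5 to 1 mL of freezing medium containing 10% DMSO. Cool at about 1 °C per minute to minus 80 °C, then move to liquid nitrogen the next day.
4. Test for mycoplasma, and thaw one vial with 10 µM Y-27632 for the first two or three days before retiring the live culture.

I'd only look again if most of the culture became thick-walled and dark and growth slowed, which usually means a late split or weak Wnt activity. A photo at freezing gives you a handy reference for the thaw.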